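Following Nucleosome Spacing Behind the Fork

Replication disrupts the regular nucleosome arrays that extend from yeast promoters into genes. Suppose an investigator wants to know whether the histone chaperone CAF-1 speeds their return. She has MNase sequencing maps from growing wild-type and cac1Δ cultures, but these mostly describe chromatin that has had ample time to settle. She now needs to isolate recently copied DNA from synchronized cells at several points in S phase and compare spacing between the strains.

Label both strains by a heavy-to-light isotope shift, and isolate replicated DNA by density. The familiar alternative, release into 50 μM EdU, suits wild type but can provoke checkpoint activation and severe S-phase disruption in cac1Δ. Equal treatment then confounds assembly with replication stress. This sensitivity has only qualitative support, and can be checked by monitoring replication and checkpoint signalling in labelled and unlabelled cultures.

1. Grow cells at 30°C with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until uniformly heavy.
2. Apply alpha factor for 90 minutes, wash, and continue the arrest for 60 minutes in light rich medium.
3. Release at 23°C in light medium. Fix samples about every five minutes from 33 to 60 minutes, and at 80.
4. Digest with MNase and load purified DNA into CsCl (1.4 g per gram of Tris-EDTA).
5. Spin in a vertical rotor at 65,000 rpm for 50 hours, 50,000 for 18 and 28,000 for 3.5.
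6. Fractionate, dialyse and sequence, comparing promoter-aligned peaks in replicated heavy-light and unreplicated heavy-heavy DNA.

Expect roughly sixfold enrichment, and little access to DNA younger than five minutes.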